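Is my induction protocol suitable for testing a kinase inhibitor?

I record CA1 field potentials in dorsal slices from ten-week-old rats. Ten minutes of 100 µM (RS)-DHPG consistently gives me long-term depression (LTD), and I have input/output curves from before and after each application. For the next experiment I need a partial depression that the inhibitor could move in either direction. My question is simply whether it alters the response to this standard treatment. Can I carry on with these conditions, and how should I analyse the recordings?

Yes, carry on with 100 µM. The concentration would need changing if you were asking how much LTD the tissue can express at most. In adult rat CA1, 100 µM produces roughly half the maximum, and reaching the dorsal plateau takes about 1 mM, verified at 3 mM. You have asked for a partial depression with room to grow or shrink, so your present treatment suits the job.

I would run it as follows.

1. Cut every brain the same way and use the first four or so complete slices from the dorsal end. Both position and cutting method affect the size of LTD.

2. Allocate slices from each rat to vehicle, inhibitor alone, DHPG alone and DHPG with inhibitor. Match the solvent in all four conditions and vary their order between days.

3. Once the baseline is stable, collect an input/output curve from one to ten times the threshold stimulus. Let the inhibitor equilibrate beforehand in the slices that receive it, and note whether it shifts the baseline.

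4. Apply your usual DHPG treatment, or its vehicle, for ten minutes. Repeat the curve at one fixed time, such as 40 minutes after washout begins.

5. For each curve, fit a straight line to field EPSP slope against fibre volley amplitude. This allows for changes in the number of fibres recruited. Then calculate LTD (%) = 100 × (1 − gradient after / gradient before).

6. Test whether the effect of DHPG, relative to its matching control, differs with the inhibitor present. Use an analysis that accounts for slices coming from the same rat.

Report the outcome as the inhibitor's effect on LTD induced by 100 µM (RS)-DHPG. That answers the question you posed, and you do not need a concentration series to support it.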